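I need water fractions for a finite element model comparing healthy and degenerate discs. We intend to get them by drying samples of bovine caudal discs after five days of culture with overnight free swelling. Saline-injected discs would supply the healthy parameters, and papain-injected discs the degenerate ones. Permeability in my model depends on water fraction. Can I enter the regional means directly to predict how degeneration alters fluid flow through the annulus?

Your healthy parameters need a different source. The outer annulus of a saline control can take up water in culture, while its papain-treated counterpart stays about as wet as fresh tissue. You would then assign a swollen annulus to the healthy model and carry that error into every permeability and flow prediction.

From each tail, pick one disc at random and sample it on day 0, uninjected and unloaded. Wash all groups alike. Weigh outer annulus, inner annulus and nucleus pieces promptly, freeze-dry to constant mass, and take (wet − dry)/wet as the mass fraction, converting to volume fraction if your solver requires it. Tabulate each papain region against both fresh and saline values, allowing for animal.

Not every lab sees the controls swell, so first compare fresh and saline-cultured outer annulus from about five tails, and use that to choose your sample size.

Build the healthy model from the day 0 discs, and run the saline values as a separate cultured case for isolating the enzyme's effect.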